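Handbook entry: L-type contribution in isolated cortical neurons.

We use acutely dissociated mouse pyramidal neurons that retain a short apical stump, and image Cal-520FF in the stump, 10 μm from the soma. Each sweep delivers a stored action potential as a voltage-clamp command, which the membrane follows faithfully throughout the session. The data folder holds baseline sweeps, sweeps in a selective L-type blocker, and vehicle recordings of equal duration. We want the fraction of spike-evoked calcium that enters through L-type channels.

A hasty percentage can credit the blocked channel with changes in calcium entry through other channels. That happens in freely firing cells when a drug reshapes the local spike. In proximal apical dendrites of mouse layer-5 neurons, for instance, ML218 plus NNC 55-0396 can lower the spike, while N-type block can broaden it by reducing BK potassium channel activation.

Here, the amplifier imposes the same waveform before and after the drug, and the imaged membrane follows it. Ordinary subtraction is therefore appropriate.

1. Apply the usual recording quality criteria, including stable series resistance and leak. These exclude sweeps from a deteriorating cell.

2. Subtract background, correct bleaching and convert fluorescence to ΔF/F. This keeps differences in resting brightness from being read as differences in influx.

3. Average the baseline sweeps, then separately average those taken once block has levelled off. Including the wash-in period would underestimate the effect.

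4. Measure both amplitudes in the same time window, so that they represent the same part of the response. A low-affinity indicator keeps these amplitudes roughly proportional to calcium entry.

5. Inspect the vehicle recordings over the matching interval. Calcium currents can run down during whole-cell recording, so scale the control amplitude for any such loss.

6. Calculate 1 − drug/control for each cell, and report the mean and its uncertainty across cells. Because block is selective and voltage is fixed, this is the approximate L-type share for that waveform at that site.

This preparation needs neither added voltage imaging nor a repeat with BK blocked. If the project moves to unclamped spikes or poorly clamped distal dendrites, check the local spike under each drug. Reports of waveform changes differ among laboratories, so their size and direction must be established in the new preparation.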